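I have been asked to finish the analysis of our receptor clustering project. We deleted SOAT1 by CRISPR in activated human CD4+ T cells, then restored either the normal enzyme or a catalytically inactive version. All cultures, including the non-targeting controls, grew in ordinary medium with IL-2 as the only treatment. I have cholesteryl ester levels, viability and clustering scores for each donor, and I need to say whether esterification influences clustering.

What could make me credit SOAT wrongly? In these cells the familiar trap is avasimibe, which also suppresses glucosylceramide synthase, lowering plasma membrane hexosylceramide and raising ceramide. Had we used it, I would need both lipids measured, plus clustering scores under pactimibe and eliglustat.

But we removed the enzyme genetically, and no culture received an inhibitor. That side effect belongs to the compound, so it has no way into these data. The standard knockout and rescue analysis will do.

I will first confirm that esters fall in the knockout and recover only with the active enzyme. I will also check that viability is comparable and that the two constructs are expressed at similar levels. Then I will compare clustering within each donor, treating donors as the replicates and reporting paired differences with confidence intervals.

If deletion shifts clustering and only active SOAT1 restores it, I will conclude that esterification influences clustering. If the inactive version rescues too, I will consider a role for the protein apart from catalysis.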